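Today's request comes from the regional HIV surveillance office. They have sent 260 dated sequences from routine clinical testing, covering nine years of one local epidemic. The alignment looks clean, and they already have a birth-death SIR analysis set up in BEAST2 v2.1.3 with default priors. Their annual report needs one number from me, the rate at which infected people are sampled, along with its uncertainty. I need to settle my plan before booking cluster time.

Running BEAST2 as configured is the usual route, and its weakness is that population size can come out roughly five times too large and per-pair transmission ten times too small. If either were wanted, I'd cross-check with approximate Bayesian computation using a tree-shape kernel.

But the report needs only the sampling rate, which BEAST2 estimates better. I'll run replicate chains, confirm convergence, and send the median and credible interval. Findings on accuracy are sparse and vary between labs, so I'll also confirm that it recovers a known sampling rate from similar simulated alignments.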